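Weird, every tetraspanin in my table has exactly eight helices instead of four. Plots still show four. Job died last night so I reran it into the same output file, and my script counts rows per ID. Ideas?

Your rerun almost certainly appended to the output from the job that died, so each helix is listed twice and your script counts eight rows. The plots are drawn per protein and still show the correct four.

To confirm, pull out the rows for one tetraspanin and look at the start and end coordinates. You should see the same four pairs twice. If the first job died partway through, proteins it never reached will have normal counts, and the one it was writing may have an odd count or a truncated line. Other proteins it finished will be doubled too, so don't just fix the tetraspanins, and don't halve everything.

The cleanest fix is to rerun into a new file and rebuild the table from that. If the run is slow and the second job definitely finished, keep only the rows from where it restarted, checking that its first line wasn't joined to a half-written one. Removing exact duplicates on ID, start and end also works once any broken line is gone. Then check that the number of unique IDs matches your input, allowing for proteins with no helices if those get no rows.

If the coordinates repeat even in a fresh file, look for duplicate IDs in the input FASTA or a table join that multiplies rows. If the eight rows have different coordinates, check whether the script is counting other features or merging isoforms under one ID.

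For next time, have the job write to a temporary file and rename it only on success, and count unique helix coordinates per ID.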